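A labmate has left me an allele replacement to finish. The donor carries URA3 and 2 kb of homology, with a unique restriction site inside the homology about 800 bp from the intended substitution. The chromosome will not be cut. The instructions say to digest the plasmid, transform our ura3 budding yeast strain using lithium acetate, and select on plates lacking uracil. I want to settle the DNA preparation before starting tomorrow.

Is there any reason to skip the digest? Opening a donor beforehand can backfire in electroporated human fibrosarcoma cells, where it lowers stable colony yield to about a third and can make targeted clones very hard to find. There I would deliver a circle and have I-SceI cleave it inside the cell.

But these are budding yeast, transformed with lithium acetate. They recombine incoming linear DNA efficiently, and a break within the homology strongly stimulates integration at the matching locus. The concern does not carry over, so I'll follow the instructions as written.

I'll digest to completion, check an aliquot on a gel, transform, and plate without uracil alongside a no-DNA control. After streaking out several transformants, I'll confirm both junctions by PCR and check that the substitution is present. Then I'll grow confirmed integrants without selection and plate on 5-FOA to recover cells that have lost the backbone. Since excision can leave either allele behind, I'll sequence several isolates before freezing the strain.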